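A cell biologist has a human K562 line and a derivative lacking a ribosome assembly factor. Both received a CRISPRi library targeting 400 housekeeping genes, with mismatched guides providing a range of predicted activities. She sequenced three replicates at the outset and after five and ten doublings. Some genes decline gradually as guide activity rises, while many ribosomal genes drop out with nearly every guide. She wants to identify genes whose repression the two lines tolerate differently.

**Question 1. Why would ranking by area between the fitness curves give her an incomplete answer?**

A gene that is already very sensitive in the parent reaches the fitness floor with modest repression. If it becomes more sensitive in the derivative, only the weakest guides have room to show it. Averaging dilutes that signal: a gap of one log2 unit over a tenth of the range contributes just 0.1. Her ribosomal genes could be overlooked in this way.

**Question 2. What should she calculate and report?**

She should compare fitted fitness at zero predicted activity as well as area, and report every gene found by either.

She starts with log2 fold changes relative to non-targeting guides at equal doublings, scaling activity s from 0 to 1. For each gene in each line, she fits f(s) = B/(1 + exp(−H(s − M))), where B, H and M are plateau, steepness and midpoint. Negative midpoints are permitted, f(0) is not pinned to zero, and uniformly depleted genes are retained.

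With D(s) defined as derivative minus parent, the scores are the mean of D(s) and D(0). The lowest shared activity replaces zero if no guides lie near it. Negative scores mean greater cost to the derivative.

Posterior draws that include replicate variation supply 95% intervals. A gene is a candidate if either excludes zero, and false discovery adjustment covers both sets of tests. She lists its direction and detecting score. A small area never disqualifies it.

**Question 3. How can she tell whether the additional hits are real?**

She plots each measure between lines and judges hits against any global trend, remembering that subtracting it can erase shared biology. Several weak guides with measurable counts should agree, because one mispredicted guide can shift an intercept. If all guides bottom out in both lines, she uses the five-doubling samples or declares the gene unresolved.

Support for this approach is limited and comes from bacteria, so individual retests matter. Against a non-targeting control, a weak guide should distinguish the lines and a strong guide should harm both.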